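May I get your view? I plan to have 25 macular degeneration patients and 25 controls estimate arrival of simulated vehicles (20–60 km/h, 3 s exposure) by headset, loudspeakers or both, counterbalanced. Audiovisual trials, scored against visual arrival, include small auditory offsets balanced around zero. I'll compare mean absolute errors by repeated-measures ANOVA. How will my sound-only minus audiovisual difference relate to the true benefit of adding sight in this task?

If this comparison misled you despite good counterbalancing, the first place I'd look is the scoring. Someone who follows the sound on an audiovisual trial is marked against a slightly different arrival time. Balanced offsets cancel in signed error but not entirely in absolute error, so they could shrink the apparent benefit of sight, especially in patients who rely more on hearing.

However, small offsets combine with ordinary response scatter roughly in quadrature. As a rough illustration, with scatter of 0.6 s and offsets with a standard deviation of 0.1 s, even someone following sound alone would gain only about 1.4% in mean absolute error, or 7 ms. Someone weighting the senses equally would gain about a quarter of that. Offsets would need to approach half the response scatter to inflate error by about 10% in the worst case, which is unlikely for small offsets in a task this imprecise.

The other step that counterbalancing can't see is a fixed lag between headset and loudspeakers, which would move your offsets off centre. Such lags are usually tens of milliseconds, whereas arrival judgements typically err by hundreds. A lag could matter for a very small benefit, particularly if people consistently respond early or late, but it is unlikely to create or hide a substantial one. A single photodiode and microphone recording would measure it.

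Your sound-only minus audiovisual difference should therefore closely estimate the true benefit of adding sight in this task, with positive values meaning that sight helps. Any understatement from scoring against visual arrival should be negligible, so a difference near zero would indicate little gain in accuracy, within your confidence interval. I'd keep the scoring and analysis as planned, with group as the between-subjects factor and the group-by-modality interaction testing whether patients benefit differently.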